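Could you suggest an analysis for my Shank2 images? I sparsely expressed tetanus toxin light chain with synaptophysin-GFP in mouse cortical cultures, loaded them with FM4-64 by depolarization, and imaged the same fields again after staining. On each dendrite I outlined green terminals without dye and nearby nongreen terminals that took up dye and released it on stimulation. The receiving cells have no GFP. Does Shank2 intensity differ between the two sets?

Tetanus toxin can cleave VAMP2 at expression levels too low to give visible GFP. When neighbors are chosen only for lacking GFP, some may therefore be silent, and green terminals in reporter-only sister cultures make better controls. Each of your neighbors, however, took up and released dye, which directly demonstrates vesicle recycling.

Go ahead with the paired comparison. Subtract mean neighbor intensity from mean silenced intensity on each dendrite, average those differences per coverslip, and report the estimate with a confidence interval that accounts for culture preparation.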